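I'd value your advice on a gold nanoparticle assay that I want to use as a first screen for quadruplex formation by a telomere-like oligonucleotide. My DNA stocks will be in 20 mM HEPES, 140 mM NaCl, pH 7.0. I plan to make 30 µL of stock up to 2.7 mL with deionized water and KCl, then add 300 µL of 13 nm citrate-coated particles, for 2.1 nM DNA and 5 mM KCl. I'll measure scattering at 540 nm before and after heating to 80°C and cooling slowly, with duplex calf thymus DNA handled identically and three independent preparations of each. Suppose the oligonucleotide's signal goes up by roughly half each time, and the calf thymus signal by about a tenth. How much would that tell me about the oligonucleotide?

Scattering from 13 nm gold rises steeply when particles cluster, so your readout reports how the DNA affects their association. Flexible single strands adsorb through exposed bases and tend to stabilise the particles. Folding into a quadruplex hides those bases and changes that interaction, which is the basis for using it as a screen.

Since salt also clusters citrate-coated gold, it is worth checking whether your ions could produce the rise on their own. The stock is diluted 100-fold, from 30 µL into 3 mL, leaving 1.4 mM NaCl and 0.2 mM HEPES. With 5 mM KCl, that is about 6.5 mM added monovalent salt, plus a little citrate from the particles. These particles generally need a few tens of millimolar to aggregate appreciably, so you are comfortably below that. The calf thymus samples also receive the same salt and heating, and rise by only a tenth. Salt screening is therefore a poor explanation for a rise of a half.

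That leaves a response about five times that of the comparison DNA, repeated in three independent preparations, which makes a stray bad tube unlikely too. Potassium at 5 mM can support folding of typical telomeric repeats, and heating followed by slow cooling gives them the opportunity, so the result fits your hypothesis. Scattering is an indirect readout, so its size won't give you the fraction folded, the strand number or the topology. Those belong to the next stage, using circular dichroism and melting at 295 nm at micromolar concentrations, with a G-substituted version of the sequence for comparison.

You would have a positive first screen: on annealing in potassium, the oligonucleotide reproducibly behaves differently from bulk genomic DNA, in a way consistent with quadruplex formation, and it merits structural follow-up.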